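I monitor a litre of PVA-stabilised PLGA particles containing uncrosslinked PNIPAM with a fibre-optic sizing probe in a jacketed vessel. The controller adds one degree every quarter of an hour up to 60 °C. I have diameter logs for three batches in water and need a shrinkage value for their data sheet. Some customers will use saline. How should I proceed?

Take the value from small, rapidly heated aliquots. Your vessel's slow climb can conceal almost all the shrinkage, because heating speed through the transition sets a hot size that persists in water.

Size each aliquot at 25 °C, bring it straight to 60 °C at 10 °C/min or more, and remeasure after about 30 seconds. List 100 × (1 − hot diameter/cold diameter) beside the measured rate, medium and time since heating. Keep the vessel logs for the transition temperature. Test saline separately and read promptly, since hot PNIPAM can clump there for hours.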